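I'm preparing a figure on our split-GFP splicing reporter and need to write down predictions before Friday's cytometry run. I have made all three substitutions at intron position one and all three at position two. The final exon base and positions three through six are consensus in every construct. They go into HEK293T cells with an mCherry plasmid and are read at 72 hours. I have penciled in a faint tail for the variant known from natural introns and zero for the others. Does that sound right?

Add a construct with both donor bases changed, and make that your predicted zero. For the six single mutants, predict substantial green populations, possibly near the parent's percentage, even where the donor is almost unknown in genomes.

Your estimates borrow from natural genes. In this plasmid, intact flanks probably keep U1 bound well enough, and high copy number lets inefficient splicing clear the gate. Genomic rarity consequently says little about your signal. It takes a second hit to lose the population.

To show that in the figure, also combine one donor substitution with an altered flank, either the last exon base or positions three to six, and predict that it is off. Keep any exon change synonymous so that GFP itself is unaffected.

Run everything beside the parent and mCherry-only cells. Apply one green gate within the mCherry-positive population, and plot intensity next to percentage, since similar percentages can hide unequal brightness. These expectations come from just one intron, so let Friday's run confirm them, and examine RNA before claiming normal splicing or a particular junction.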